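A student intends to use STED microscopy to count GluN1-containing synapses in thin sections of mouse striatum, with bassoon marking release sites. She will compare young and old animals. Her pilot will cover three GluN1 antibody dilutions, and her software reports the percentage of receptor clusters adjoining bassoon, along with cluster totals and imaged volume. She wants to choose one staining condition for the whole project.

Question 1. The usual choice is the dilution with the highest percentage, which ignores synapses that go undetected. How costly can that be?

Answer. In array tomography of mouse cortex, it can cost over half the detections. Some validated glutamate receptor antibodies there maintain their percentage through about a hundredfold dilution as synapse density declines severalfold. For STED in striatum, this is a possibility to investigate.

Question 2. How should she investigate it?

Answer. She should compare her working dilution with 5- and 25-fold weaker ones under constant bassoon staining and microscope settings, calculating paired clusters per volume for each. She also needs a section without GluN1 antibody and a recount with bassoon displaced a few micrometres. Acceptable stains must stand well clear of both.

Question 3. Suppose all three pass, and the weakest scores five percentage points higher but finds half as many synapses as the other two, which agree. Which should she use?

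Answer. Five points is well inside the roughly 15 allowed for drift and cannot justify halving the count. She should use the middle dilution, the weakest that preserves density, for both ages.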